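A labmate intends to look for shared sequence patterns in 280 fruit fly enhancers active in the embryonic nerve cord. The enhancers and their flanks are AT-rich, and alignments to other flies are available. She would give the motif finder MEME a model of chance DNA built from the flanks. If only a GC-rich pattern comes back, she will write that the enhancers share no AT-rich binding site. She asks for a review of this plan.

That output would not justify her sentence. In mouse olfactory receptor promoters, MEME with a flanking background reports a GC-rich motif while missing a real, AT-rich homeodomain motif. Using genome-wide promoters as background exposes homeodomain-like motifs. Whether fly enhancers suffer the same loss is uncertain, but if they do, she would be denying a site that is present.

She should remove near-duplicates, reserve some enhancers, and run matching searches against a second-order Markov model of the flanks and a model of 1-kb promoters from the whole fly genome. She should then mask the leading motif, search again, and scan with binding matrices for any expected factors still missing.

An AT-rich motif unique to the genome-wide run needs two further steps. She should repeat that search on a few shuffles preserving dinucleotide frequencies, where it must score worse. Then she should look for conservation, or an excess in reserved enhancers over their own shuffles. My recommendation is to add these searches now and report any extra motif only after it clears both steps.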